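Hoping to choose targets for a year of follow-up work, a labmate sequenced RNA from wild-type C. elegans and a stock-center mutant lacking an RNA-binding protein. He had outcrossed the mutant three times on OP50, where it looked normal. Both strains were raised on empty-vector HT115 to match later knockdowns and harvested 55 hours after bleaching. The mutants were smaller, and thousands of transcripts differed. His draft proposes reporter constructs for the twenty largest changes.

The list cannot yet support that investment. Smaller worms at a fixed harvest time may be at an earlier stage, which alone changes thousands of transcripts. Matching stages would help, but would not show which mutation slowed them. RB2355 illustrates the danger: its background copper importer mutation scarcely affects growth on OP50, yet causes a severe delay on HT115 without RNAi. Three outcrosses would usually retain a closely linked mutation.

He should obtain an independent null, preferably by CRISPR in his wild type, and establish several outcrossed lines of the original allele. He should then time all of them and wild type to mid-L4 on both diets, allowing five days or more. The HT115 must be pure and the eggs bleached, because even 1% OP50 can make an affected line look acceptable.

If the new null grows normally, he should repeat the sequencing with it and a line that matches it. If both alleles lag and the intended gene rescues them, the delay is real biology. Either way, reporters should come from changes shared by both alleles at matched stages.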